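Add calcium chloride to a mild extract of brown seaweed and you get a pellet. Weigh it as alginate and you can greatly exaggerate your yield, because other material, including a fucose-rich polysaccharide, comes down too.

Or use X-rays to count the metal in peptide aggregates formed in excess lanthanide salt. Call it all bound, and you can get far too many ions per peptide, probably because the aggregates also hold salt. Both times, one contributor gets credit for the whole.

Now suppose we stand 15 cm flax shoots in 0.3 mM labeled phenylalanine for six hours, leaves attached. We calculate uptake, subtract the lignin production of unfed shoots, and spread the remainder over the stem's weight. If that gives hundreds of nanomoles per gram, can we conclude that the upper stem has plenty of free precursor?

Our remainder is another total with a single name, and it swells with every fate we haven't counted. It is our pellet, and label diverted along the way is the extra material, so we risk calling poorly supplied tissue well fed.

In Arabidopsis, free label above the basal 2 cm is 20 to 30 times lower than within it, although native pools are uniform. The lignifying base probably captures it, and feeding appears to speed consumption, making our subtraction too small. For flax, that is only a suspicion. So cut consecutive 2 cm segments, rinse them, and measure labeled and unlabeled phenylalanine in each.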